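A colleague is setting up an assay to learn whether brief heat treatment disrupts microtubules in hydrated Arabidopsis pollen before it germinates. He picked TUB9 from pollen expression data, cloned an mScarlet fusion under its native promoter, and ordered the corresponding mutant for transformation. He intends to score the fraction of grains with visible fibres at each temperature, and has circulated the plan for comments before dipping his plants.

**Review:** Change the reporter first. Tagged tubulin stays largely diffuse in grains even with this careful genetic design, so unheated controls could look damaged. The TUB9 fusion suits tubes only, and EB1 fusions are no remedy. Transform wild type with LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus. Keep a moderately expressing homozygous line with filaments in grains and tubes and normal germination, growth and fertility. Because other labs report mixed outcomes, check heated and unheated grains against anti-β-tubulin staining of wild type, and reject lines with extra bundles.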